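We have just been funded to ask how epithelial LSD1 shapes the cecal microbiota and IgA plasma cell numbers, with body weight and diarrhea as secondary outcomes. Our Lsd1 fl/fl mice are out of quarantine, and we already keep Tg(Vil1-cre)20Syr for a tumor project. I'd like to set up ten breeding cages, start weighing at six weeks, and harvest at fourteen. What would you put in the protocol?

The biggest change I would make is to import Villin-Cre 1000, JAX 021504. Your resident strain is the constitutive Robine line, which tends to leave LSD1 in about 10-40% of the epithelium. Those mice look healthy, whereas complete deletion with 021504 leads to lagging weight and usually diarrhea. Bacteria and plasma cells respond to the whole lining, so secretions from normal patches could well conceal what you are looking for.

Pair 021504 with your floxed mice, then pair the Cre-positive heterozygotes with fl/fl partners. Budget for one knockout and one Cre-negative fl/fl control in every four pups.

Use the first several knockouts for validation before filling ten cages. Make Swiss rolls from duodenum, jejunum, ileum and colon, stain for LSD1, and confirm that stromal nuclei are positive. Don't substitute a deletion PCR, which mosaic tissue also passes. In each animal and region, count LSD1-positive crypts and divide by the total examined. Nobody has established how much escape is harmless, so go ahead only near zero, and abandon any driver that repeatedly leaves patches.

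Move the first weighing to two weeks, because pups begin falling behind as they take solid food. At harvest, count escaped crypts again and add a lysozyme stain. Paneth cells should be gone, so positive crypts point to escape.

I would also include a Villin-CreERT2 arm with its own staining validation. Give adults, including controls, 2 mg of tamoxifen by gavage on each of five consecutive days, and leave at least four weeks for existing Paneth cells to be lost. Diarrhea is less common after adult deletion, so this arm cannot replace the main one.

Be aware that other groups' results are mixed, and masking is inferred without a head-to-head test of the drivers. Your pilot must confirm that this holds in your facility. The Robine line remains useful for cell-autonomous questions, where neighboring normal crypts serve as controls.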